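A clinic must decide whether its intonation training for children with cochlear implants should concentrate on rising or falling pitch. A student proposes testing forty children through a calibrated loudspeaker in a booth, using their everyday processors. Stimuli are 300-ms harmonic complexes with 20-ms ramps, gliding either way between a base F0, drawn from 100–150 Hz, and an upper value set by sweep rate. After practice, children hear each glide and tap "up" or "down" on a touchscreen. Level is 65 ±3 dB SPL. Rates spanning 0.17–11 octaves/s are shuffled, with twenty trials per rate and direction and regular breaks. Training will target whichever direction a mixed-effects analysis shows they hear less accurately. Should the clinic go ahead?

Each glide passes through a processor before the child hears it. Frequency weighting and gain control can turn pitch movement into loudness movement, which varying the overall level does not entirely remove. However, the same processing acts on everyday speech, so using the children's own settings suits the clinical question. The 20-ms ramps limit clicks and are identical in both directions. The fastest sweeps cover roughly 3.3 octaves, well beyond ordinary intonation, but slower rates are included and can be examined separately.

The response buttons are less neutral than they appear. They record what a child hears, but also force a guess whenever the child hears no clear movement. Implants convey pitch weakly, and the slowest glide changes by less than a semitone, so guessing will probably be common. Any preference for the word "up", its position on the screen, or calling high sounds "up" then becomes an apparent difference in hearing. Would these preferences be the same on every trial? A favourite word or button might be, but answering by height would follow the stimulus. Each glide has its low end at 100–150 Hz, while its high end climbs with rate to 1,000 Hz or more. A child who calls high sounds "up" would therefore get steep rises right and steep falls wrong, even though those falls contain the largest pitch changes. Slow glides on a low base would tend to attract "down".

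Randomizing the base does not prevent this, since children can keep using a cue that tells them nothing. Nor would shuffling or a single bias correction remove an error that varies with base and rate. The mixed-effects model could report poorer hearing of falls, and the clinic would train a deficit created by the task.

The clinic should first replace the up/down judgment with an odd-one-out task. Each trial should present a reference glide followed by a copy and a reversal in random order, all spanning exactly the same frequencies, and the child should pick the one that differs. Training should favour one direction only if thresholds for rising and falling targets clearly separate.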